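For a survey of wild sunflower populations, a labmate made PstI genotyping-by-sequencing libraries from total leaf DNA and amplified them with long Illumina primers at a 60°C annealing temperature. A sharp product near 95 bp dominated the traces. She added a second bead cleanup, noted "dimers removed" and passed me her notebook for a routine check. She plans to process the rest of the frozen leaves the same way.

The note claims an origin that size cannot establish. Common bean PstI libraries can contain a dominant 90 bp product that most likely depends on mitochondrial DNA, apparently because Illumina primers anneal partially to it. Beads would remove such a product only after it had competed with the library. That evidence is limited to bean, so sunflower needs testing.

She should run water and lambda, total, nuclear, chloroplast and mitochondrial DNA through the unchanged protocol. Product in water or lambda indicates reagents, whereas product only in total and mitochondrial DNA indicates mitochondria.

If mitochondria are responsible, two changes matter most. First, she should resuspend frozen, ground young leaf in 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol to release organelle DNA, spin at 200 g for 10 minutes and extract only the pellet. Second, provided her primers anneal at 72°C, she should run about 24 cycles alternating 20 seconds at 95°C with 20 seconds at 72°C. She should verify suppression before selecting 200 to 500 bp.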